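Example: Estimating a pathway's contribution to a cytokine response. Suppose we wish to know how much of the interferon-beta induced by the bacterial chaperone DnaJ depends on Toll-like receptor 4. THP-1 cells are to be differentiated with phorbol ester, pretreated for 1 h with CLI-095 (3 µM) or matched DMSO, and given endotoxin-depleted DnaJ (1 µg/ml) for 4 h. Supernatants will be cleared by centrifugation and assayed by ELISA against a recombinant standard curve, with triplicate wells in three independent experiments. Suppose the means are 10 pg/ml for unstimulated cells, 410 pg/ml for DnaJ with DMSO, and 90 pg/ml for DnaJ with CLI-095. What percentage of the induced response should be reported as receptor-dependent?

Report that about 80% of the induced interferon-beta response is TLR4-dependent.

The unstimulated background must first be subtracted from both values. DnaJ induces 410 − 10 = 400 pg/ml with DMSO and 90 − 10 = 80 pg/ml with CLI-095. The fraction lost on blocking the receptor is therefore (400 − 80)/400 = 0.80.

A fall in cytokine output could also occur if an inhibitor simply injured the cells, but to explain this result it would have to disable roughly four-fifths of their output within the 5 h exposure. CLI-095 at 3 µM is an ordinary working concentration that macrophages tolerate for much longer than this, and the solvent is matched between groups. The decrease can reasonably be assigned to the drug's known action, which is to bind the intracellular domain of TLR4 and prevent adaptor recruitment.

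In practice, calculate the percentage separately for each of the three independent experiments, after averaging its triplicate wells, and report the mean and standard deviation of those three values.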